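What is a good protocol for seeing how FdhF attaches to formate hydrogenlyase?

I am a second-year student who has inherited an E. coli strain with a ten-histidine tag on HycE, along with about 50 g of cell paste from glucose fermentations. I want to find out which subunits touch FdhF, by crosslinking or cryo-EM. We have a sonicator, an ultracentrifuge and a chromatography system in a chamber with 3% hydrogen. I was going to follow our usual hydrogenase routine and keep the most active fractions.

Take the whole job out of the chamber, and work in air from lysis until you have crosslinked or frozen grids. Purification under hydrogen yields active, uniform protein with barely any FdhF, while air leaves FdhF on some of the complexes. Hydrogen is a substrate and may weaken binding by reducing a metal site in HycF, although that is unproven. Changing the lysis method is unlikely to help.

1. Sonicate 10–20 g of your paste in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. That much DTT is compatible with retention. For an amine-reactive crosslinker, substitute HEPES and check that FdhF still stays bound.
2. Remove debris at 4,000g for 15 minutes, then pellet the membranes at 100,000g for one hour.
3. Solubilise them in 0.5% LMNG for one hour, and include 0.005% in all subsequent buffers.
4. Load and wash nickel resin with 50 mM imidazole. The complex should elute at about 70–300 mM.
5. Run gel filtration without imidazole. Choose the earlier of the two main species, because the later lacks HycC and HycD.
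6. Pool fractions where an 80 kDa band accompanies the Hyc subunits, and confirm that it is FdhF by mass spectrometry. Neither activity nor a symmetrical peak can tell you this.
7. Expect less than one FdhF per complex, and measure your yield before thawing more paste.

You should find contacts with HycB and HycF, which you should report as belonging to the air-exposed complex. Air lowers hydrogen uptake roughly 20-fold, appears to damage the [NiFe] site and proximal cluster, and detaches some membrane arms. Be cautious about those regions, and make a separate anaerobic batch for activity measurements.

This advice rests on one laboratory's work, and whether a hydrogen-free anaerobic atmosphere would preserve both properties is unknown. To check, split one batch between atmospheres, match the lysis and buffers, and compare FdhF/HycE ratios.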